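Dear student,

An identity test can only separate things that differ in what it reads. Microbiologists who give mice Staphylococcus aureus often recognise their strain by seven conserved genes. Bacteria already living in the animals can match at all seven, so a failed inoculation may look wholly successful. Keep that in mind for your project.

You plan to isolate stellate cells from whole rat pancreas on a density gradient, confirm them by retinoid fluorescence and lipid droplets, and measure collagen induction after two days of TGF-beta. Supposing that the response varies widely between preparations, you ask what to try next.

Your confirmation, too, would admit any neighbour with matching traits. Fat and retinoid are your seven genes, and the residents may be mesothelial cells from the gland's surface. You would overcount stellate cells and mistake a changing mixture for changing responsiveness.

In mice, limited evidence shows that preparations passing those checks can be about a third mesothelial. In rats I only suspect it. Before adjusting doses, measure mesothelial Msln and Upk1b against fibroblast Dpt in each batch, stain for mesothelial GPM6A, and see whether they track the response. The mouse remedy is to add SCA1 selection to a retinoid-positive, F4/80-negative sort. If you find mesothelium, validate a rat fibroblast marker for that role, and require Msln and Upk1b to fall sharply after sorting.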